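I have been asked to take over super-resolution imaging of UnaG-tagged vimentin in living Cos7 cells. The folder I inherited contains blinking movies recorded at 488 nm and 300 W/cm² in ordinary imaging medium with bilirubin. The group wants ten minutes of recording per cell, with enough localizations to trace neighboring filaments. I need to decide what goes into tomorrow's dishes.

Each flash ends when bound bilirubin is photo-oxidized, and fresh bilirubin allows another. That tempts me to keep the medium aerated, but air gives short, dim events, and this much light freezes unprotected cells. I will add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin just before imaging, in phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8. Blinking continues, with roughly fivefold slower off-switching and more photons. Cells should survive for hours, though evidence is limited, so I will check their intracellular movement afterwards.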